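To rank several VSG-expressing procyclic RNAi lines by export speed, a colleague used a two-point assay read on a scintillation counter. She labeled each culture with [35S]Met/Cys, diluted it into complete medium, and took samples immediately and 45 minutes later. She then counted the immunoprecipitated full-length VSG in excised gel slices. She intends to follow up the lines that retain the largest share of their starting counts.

High retention could reflect continued labeling. Some such lines incorporate label for up to half an hour after dilution, replacing the counts lost through export, and two points cannot separate these processes. This is not universal, so sample each line at 0, 5, 10, 20 and 30 minutes, with and without cycloheximide, summing full-length and released VSG. Unless the drug-free sum stays flat, repeat the ranking with cycloheximide premixed into the warm chase medium. Use the lowest dose that stops incorporation, testing 10–100 µg/mL, and treat all compared cultures alike.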